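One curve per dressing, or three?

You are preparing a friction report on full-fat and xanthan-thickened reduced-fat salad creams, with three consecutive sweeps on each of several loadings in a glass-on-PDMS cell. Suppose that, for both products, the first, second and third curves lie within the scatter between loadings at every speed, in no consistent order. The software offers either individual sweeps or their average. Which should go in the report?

Use the average. Separate reporting matters when friction drifts as one loading is swept again, as it can in certain thickened mayonnaises. There, the reduced-fat product's friction falls proportionally further, so pooling sweeps or dropping the first understates the product gap.

Your sweeps agree within replicate scatter for both salad creams, so averaging has no such drift to conceal. Combine the three sweeps into one curve per loading, calculate each product's mean and scatter from those curves, and count each loading once.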